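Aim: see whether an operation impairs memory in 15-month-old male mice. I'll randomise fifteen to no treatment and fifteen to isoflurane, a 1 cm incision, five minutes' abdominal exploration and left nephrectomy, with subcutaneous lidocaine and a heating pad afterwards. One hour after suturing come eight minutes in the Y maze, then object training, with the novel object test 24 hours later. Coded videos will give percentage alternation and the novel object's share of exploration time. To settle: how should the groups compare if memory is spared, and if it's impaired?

Both of your scores depend on a mouse being alert and willing to explore, so consider what an operated animal with intact memory would do one hour after suturing. Isoflurane clears quickly, but an older mouse may still be subdued, and subcutaneous lidocaine is short-lived and does little for visceral pain from a nephrectomy. Your untreated controls have neither problem.

In the Y maze, that mouse is likely to make few entries with long pauses, leaving alternation noisy and potentially lower. Using a percentage does not correct for inattention or longer gaps between choices. So soon after major surgery, these effects could readily match the deficit you are seeking.

The object test looks safer because it comes a day later, but its training falls in the same recovery window. A mouse that barely inspects the objects has little to remember, so both will seem unfamiliar the next day even if its ability to retain memories is normal. Pain may also still suppress exploration at testing.

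In principle, spared memory would give similar groups, with roughly 60 to 70% alternation and novel object preference, while impairment would move the operated group towards about 50% on both. On your schedule, however, the operated mice are likely to score worse in either case, so a deficit would not establish memory impairment. Move both the Y maze and object training to several days after surgery, roughly days three to seven, once activity has recovered. Provide sustained analgesia with matched dosing in controls, check arm entries and total exploration, and train to a fixed amount of object exploration. Add an isoflurane-only group if you want to separate surgery from anaesthesia. Lower scores despite comparable activity and training would then support impaired memory.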